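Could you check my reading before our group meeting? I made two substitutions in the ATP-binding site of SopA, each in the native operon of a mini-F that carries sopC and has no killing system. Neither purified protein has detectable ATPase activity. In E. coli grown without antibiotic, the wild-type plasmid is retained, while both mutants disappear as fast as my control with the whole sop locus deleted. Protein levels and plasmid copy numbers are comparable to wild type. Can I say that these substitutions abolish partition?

Loss curves like yours arise when plasmid copies are left to chance at division. Had your mutants looked nearly stable, I would ask you to supply the operon from a separate low-copy plasmid, because expressing partition genes beside their centromere can hide substantial defects. But yours already match the deletion control, which is the ceiling, so nothing is being hidden. Go ahead with your conclusion. Calculate loss per generation as L = 1 − (Fₙ/F₀)^(1/n), where F is the plasmid-bearing fraction and n counts generations, and report it beside both controls.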